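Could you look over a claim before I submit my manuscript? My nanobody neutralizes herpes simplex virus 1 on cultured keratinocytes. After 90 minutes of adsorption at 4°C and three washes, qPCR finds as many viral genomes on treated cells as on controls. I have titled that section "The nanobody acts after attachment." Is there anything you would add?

Measure binding at 37°C before keeping that title. Cold adsorption may mostly detect tethering, and an inhibitor that spares it can still halve warm retention. Give cells pretreated virus for 20 minutes at 37°C, switch to medium with the same treatment, and fix after another 100 minutes. Count all particles, inside and out. Because qPCR cannot score penetration, label capsid and envelope separately and count envelope-free capsids. Your title is supported if totals hold while the penetrated fraction falls. This discrepancy is thinly documented, so let your own comparison decide.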